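Crystals of a conformationally switching protein in concentrated PEG can lose all diffraction when compressed continuously through a transition, yet give good diffraction above it if first held overnight well below the transition pressure. Someone who only compresses steadily may miss half or more of the usable pressure range. In general, a crystal's response can depend on its pressure history, so one failed ramp does not establish its limit.

This behavior is known, from a qualitative comparison only, for H-Ras(1–166)·Mg²⁺·GppNHp in space group P3₂21, at room temperature in a diamond anvil cell. The cause is unknown. Continuous compression may create mixed conformers that destroy lattice order, while waiting permits a slow, cooperative switch. Alternatively, time in concentrated PEG may simply toughen the lattice.

For these Ras crystals, use the following procedure, which costs one night and applies under either explanation.

1. Load the crystal in a stabilizing medium. Mother liquor enriched to 55–65% PEG 400 is workable.
2. Raise the pressure to about 200 MPa and hold it overnight. Do not compress continuously past 300 MPa, where diffraction is lost.
3. Climb to the target and collect data. Good diffraction is attainable at 500 MPa and beyond.

The best holding pressure, minimum duration and ramp rate aren't established, nor is whether a very slow ramp or a wait at the target would work as well.

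Different crystal packing or another medium might well change the outcome, so with a similar system, compress normally first. If diffraction reproducibly fails before the target, try holding a fresh crystal overnight below the failure pressure. Two-thirds of that pressure is a starting guess.

To find out which wait you need, leave a failed crystal at the target overnight and retest an unexposed region. Recovery means that waiting there is enough. If your conclusion depends on why the lower hold works, compare it with an equally long ambient-pressure soak in the same medium, using the same ramp rate.

Ordinary compression is right when the target lies well below the failure pressure, or when the crystal already arrives with good diffraction and stable cell dimensions. Solution experiments need only normal equilibration, because there is no lattice to lose.

If the hold gives usable diffraction at your target, adopt it and plan beamtime around the extra night. If it does not, try a much slower ramp, another medium or another crystal form.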